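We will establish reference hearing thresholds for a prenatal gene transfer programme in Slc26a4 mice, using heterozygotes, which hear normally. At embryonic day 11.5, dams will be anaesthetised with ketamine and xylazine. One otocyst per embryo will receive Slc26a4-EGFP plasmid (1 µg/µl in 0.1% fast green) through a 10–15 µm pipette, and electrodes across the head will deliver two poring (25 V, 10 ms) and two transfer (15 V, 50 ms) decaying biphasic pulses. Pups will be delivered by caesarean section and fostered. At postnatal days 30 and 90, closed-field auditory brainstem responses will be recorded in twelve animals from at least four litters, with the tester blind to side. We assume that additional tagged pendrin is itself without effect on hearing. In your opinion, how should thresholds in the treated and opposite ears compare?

Thresholds in the treated and opposite ears should be essentially the same, and normal for the background strain, at both 30 and 90 days. Individual animals may differ between sides by roughly 5–10 dB, as expected from measurement variation, without a consistent disadvantage on the treated side.

The main question is whether puncture, injection and pulsing could leave a lasting deficit. For that to happen, they would have to destroy cells that cannot be replaced or derail formation of the labyrinth. At embryonic day 11.5, however, the otocyst is a simple, rapidly dividing epithelial vesicle. Cochlear hair cells have not differentiated, there is no endocochlear potential to disrupt, and hearing onset is about three weeks away. A 10–15 µm puncture is small in a vesicle a few hundred micrometres across and should seal readily. Brief pulses at these voltages are in the usual range for embryonic electroporation, and modest cell loss can be made up during subsequent growth. The procedure is more likely to cost some embryos than to impair hearing in healthy survivors, so inject enough to obtain twelve animals.

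The design suits the comparison. Each animal's ears share genotype, anaesthesia, delivery, fostering and any age-related loss, while closed-field stimulation and blinding allow a fair measurement of each side. Report the paired differences with confidence intervals at each frequency and age. The treated-ear values should provide a sound reference for judging rescue in homozygous mutants.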